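Dear colleague,

An observer who sees nothing after a flashed, masked digit can still answer correctly. If the hardest digits to see all belong in one category, blankness probably becomes a clue. That sorting task then beats another and seems to involve better processing. A score can reward something it was never meant to measure.

This brings me to your project.

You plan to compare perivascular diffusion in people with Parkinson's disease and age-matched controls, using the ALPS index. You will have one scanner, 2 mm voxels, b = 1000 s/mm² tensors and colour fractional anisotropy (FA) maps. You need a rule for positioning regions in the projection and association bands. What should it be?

Your index, too, has more than one way of rising, and the group better supplied with the unintended one gains an unearned advantage. Your two groups are the two tasks, and axons running left to right are the unequal visibility. They add diffusion along the very axis you call perivascular. If disease thins them, you will overstate the patients' deficit.

The perception researcher can adjust the digits, whereas you can only choose your voxels. Please don't choose by colour alone, since crossing fibres inflate ALPS even in pure blue or green with normal FA. Make a copy of the map, blacked out where λ2/λ3, the middle tensor eigenvalue over the smallest, exceeds about 1.8. Check on pilot scans that known crossings darken and coherent tracts survive. Then, blinded to diagnosis, put a 2 × 2 voxel region in each band of each hemisphere at the ventricle bodies, moving any that contains black or a lesion.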